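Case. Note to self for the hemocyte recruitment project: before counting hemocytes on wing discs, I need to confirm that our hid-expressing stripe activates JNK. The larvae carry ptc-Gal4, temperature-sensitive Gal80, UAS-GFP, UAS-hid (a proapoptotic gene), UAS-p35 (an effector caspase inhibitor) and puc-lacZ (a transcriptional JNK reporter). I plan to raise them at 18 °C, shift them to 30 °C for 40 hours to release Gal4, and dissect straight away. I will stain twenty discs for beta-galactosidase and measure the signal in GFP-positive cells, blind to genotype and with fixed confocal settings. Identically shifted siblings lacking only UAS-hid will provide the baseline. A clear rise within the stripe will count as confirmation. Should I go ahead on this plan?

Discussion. Your comparison turns on whether adding UAS-hid could raise beta-galactosidase without activating JNK, or conceal a real rise. The temperature shift can stress tissue, and puc-lacZ, as I know it, disrupts one copy of a JNK phosphatase and so sensitizes the pathway. Both apply equally to the siblings, as does p35, so neither explains a difference between genotypes.

The extra UAS construct could dilute Gal4 and slightly lower GFP and p35. However, you use GFP only to locate the stripe, and the reporter is not driven by Gal4, so dilution offers no direct route to a false increase.

Hid might kill the very cells you want to measure, but p35 blocks the effector caspases and should keep them in place. Could it block the signal too? Here I am relying on known fly biology: p35 spares the initiator caspase Dronc, which promotes JNK activity in these undead cells. Your combination should therefore sustain the response.

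Undead tissue can also overgrow and fold, which could put more stained nuclei in a given area. That might nudge an intensity measurement, but the reporter is normally quiet across most of the disc proper, so crowding is unlikely to mimic clear induction along the stripe. Its normal expression near the stalk is present in the siblings as well. JNK activity may spread to neighboring cells, which would compromise a baseline taken from the same disc, but yours comes from separate animals.

That leaves timing. Gal80 takes some hours to lose its hold, and beta-galactosidase must then accumulate, but forty hours should comfortably allow both. Because the protein is stable, the signal reflects activity over the induction period and does not pinpoint the moment of dissection. You only need to know that the stripe activates JNK, so that accumulation helps you.

I am confident that a clear rise across twenty discs, scored blind at fixed settings, would mean what you intend it to mean. Go ahead on the plan as written.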